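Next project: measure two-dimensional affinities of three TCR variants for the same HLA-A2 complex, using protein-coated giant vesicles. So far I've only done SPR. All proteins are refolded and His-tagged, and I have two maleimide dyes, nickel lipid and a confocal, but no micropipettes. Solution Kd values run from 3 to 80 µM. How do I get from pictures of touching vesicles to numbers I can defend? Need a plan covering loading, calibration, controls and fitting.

Measure bound and free protein densities at equilibrium contacts. The 2D Kd is free TCR times free pMHC divided by complex density, in molecules per µm².

Label each protein at one engineered cysteine, gel filter, and measure labeling efficiency. Load separate POPC vesicles containing 1 to 2% nickel lipid, titrating roughly 5 to 200 nM protein to span about 30 to 1,000 molecules per µm². Long His tags hold best. Wash, deflate by about 10% osmotically, mix, and wait until enrichment plateaus.

Calibrate against vesicles with known fractions of spectrally matched lipid dye, correcting for relative brightness and labeling efficiency. Image equatorially with fixed settings, and check bleed-through, FRET and polarization effects.

Use irrelevant peptide, bare nickel partners and soluble competitor as controls, plus FRAP to confirm mobility. A nonbinding protein of similar size reveals how much free protein the contact excludes. Also image each protein alone at every loading, because refolded, labeled class I pMHC can bind itself across vesicles and mimic TCR binding. Contact intensity divided by the sum of the two free membranes, all background subtracted, is 1 for simple overlap and higher with self-binding. Fit only pairs with one vesicle of each color, and measure free densities away from all contacts.

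For each pair, subtract the exclusion-corrected free density from the contact density to get the complex density. Both colors should agree. Fit complex density against the product of free densities, whose slope is 1/Kd, using around 30 pairs per variant from each of three preps, and bootstrap by prep. Curvature suggests crowding or cooperativity.

Start with the 3 µM variant. If the weakest won't adhere, add CD2 and CD58 to all three. Supported bilayers offer easier imaging if vesicle pairs prove awkward.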